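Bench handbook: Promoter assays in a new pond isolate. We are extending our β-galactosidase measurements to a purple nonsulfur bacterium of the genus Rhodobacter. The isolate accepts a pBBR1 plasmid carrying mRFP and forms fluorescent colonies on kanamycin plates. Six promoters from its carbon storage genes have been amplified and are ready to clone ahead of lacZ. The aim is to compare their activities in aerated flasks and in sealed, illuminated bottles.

Most people would reuse the kanamycin vector because the red colonies looked convincing. However, in Rhodopseudomonas palustris CGA009, replacing mRFP with lacZ can leave most cells apparently without plasmid despite growth under kanamycin. Gentamicin at 300 µg/mL is the default there, but our isolate needs its own comparison.

1. Time the arrest of untransformed cells in each drug, then incubate them on drug-free plates for ten days. Favor quick arrest without survivors, since lingering cells may weaken selection.
2. Build the actual lacZ plasmid with each marker, because a substitute cargo can hide failure. Point the marker away from lacZ to limit read-through.
3. Run qPCR on mid-exponential total DNA, with standard curves at 90–110% efficiency. Divide marker copies by copies of a single-copy chromosomal gene. Reject ratios below one, because activity would then partly reflect plasmid loss.
4. Check independent transformants in both flasks and bottles, since growth mode can change copy number.
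5. Clone all six promoters with a marker that passes. If one fails, replace it before increasing the dose, which may only slow growth.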